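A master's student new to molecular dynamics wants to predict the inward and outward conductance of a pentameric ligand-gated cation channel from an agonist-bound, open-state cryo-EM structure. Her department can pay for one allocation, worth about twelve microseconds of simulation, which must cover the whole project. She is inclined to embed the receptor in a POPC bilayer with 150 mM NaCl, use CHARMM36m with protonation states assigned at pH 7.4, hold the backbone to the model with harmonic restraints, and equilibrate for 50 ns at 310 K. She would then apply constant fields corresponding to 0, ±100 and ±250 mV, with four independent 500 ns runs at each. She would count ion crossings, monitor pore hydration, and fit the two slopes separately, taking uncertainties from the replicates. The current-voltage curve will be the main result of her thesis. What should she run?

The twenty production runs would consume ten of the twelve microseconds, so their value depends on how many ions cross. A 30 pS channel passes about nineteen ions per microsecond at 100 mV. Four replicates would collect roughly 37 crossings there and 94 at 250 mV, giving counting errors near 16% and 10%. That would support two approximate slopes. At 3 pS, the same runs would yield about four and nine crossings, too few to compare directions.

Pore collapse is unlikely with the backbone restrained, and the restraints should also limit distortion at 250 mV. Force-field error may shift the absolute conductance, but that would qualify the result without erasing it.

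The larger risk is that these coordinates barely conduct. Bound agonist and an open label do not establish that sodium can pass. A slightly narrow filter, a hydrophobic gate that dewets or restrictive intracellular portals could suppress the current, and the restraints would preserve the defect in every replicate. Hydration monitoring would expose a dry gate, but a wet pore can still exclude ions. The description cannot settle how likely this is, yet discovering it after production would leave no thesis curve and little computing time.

A partial obstruction would be harder to notice, because it could yield a believable curve. Could she distinguish real rectification from a constriction frozen into the model? Replicates sharing one backbone could not, so she needs conformations that have had time to settle.

Where to look and how long to wait are suggested by a small amount of experimental evidence, beyond what reasoning supplies. The extracellular domain can be too compact, narrowing the side entrances and cutting inward current severalfold while outward current looks reasonable. Loosening can take half a microsecond or more.

She should spend four microseconds on four field-free runs with the backbone released and the agonist lightly held, watching entrance widths and pore hydration. If the pore begins closing, holding only that region is a reasonable fallback. Two late, open snapshots, each restrained to itself, then get three 150 ns runs at every voltage, costing 4.5 microseconds. Another 2.25 covers the deposited model and shows whether its asymmetry shrinks on relaxation. Her thesis should report the relaxed slopes as approximate predictions.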